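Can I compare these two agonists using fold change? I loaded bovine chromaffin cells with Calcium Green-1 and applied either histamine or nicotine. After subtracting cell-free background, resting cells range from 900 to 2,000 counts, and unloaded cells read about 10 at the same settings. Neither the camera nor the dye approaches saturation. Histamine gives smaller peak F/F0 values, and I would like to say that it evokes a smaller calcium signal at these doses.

Yes, use F/F0 as planned. Differences in indicator amount distort this ratio when a cell is so faint that its own fluorescence makes up a substantial share of the baseline, which is a concern with weakly expressed GCaMP6f. Your unloaded cells give only about 1% of the light from your faintest loaded cell. Division therefore handles your roughly twofold spread in loading well. Summarize the peaks for each independent preparation, compare the agonists, and describe the histamine signal as smaller at the doses tested.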